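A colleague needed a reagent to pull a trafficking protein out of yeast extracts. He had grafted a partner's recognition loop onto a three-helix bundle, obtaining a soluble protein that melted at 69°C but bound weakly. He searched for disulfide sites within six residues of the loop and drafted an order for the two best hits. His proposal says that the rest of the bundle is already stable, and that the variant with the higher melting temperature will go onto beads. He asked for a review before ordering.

The order should be widened before it goes out. The six-residue window excludes the far ends of the helices flanking the loop. A disulfide there can lower KD more than tenfold and do better than one next to the binding site.

The proposal treats a stable bundle as a correctly arranged one. Yet helices can slip or spread apart while staying folded. To a first approximation, observed KD is intrinsic KD divided by the fraction of molecules ready to bind, and a 69°C melt says little about that fraction. Since a helix is stiff, a restraint at one end could move the loop at the other. This explanation is inferred from scant evidence, so local candidates should stay in the comparison.

I recommend five revisions.

First, define success by measuring the natural partner after mutating whichever contacts the graft leaves behind. Those omissions may explain much of the weakness, in which case crosslinking will offer less.

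Second, rerun the search over every helix. Accept interhelical pairs with a Cβ distance of about 3.5–4.5 Å and χ3 near ±90°, provided they preserve binding contacts and the residues that form the loop.

Third, order variants at three distinct locations. Keep one near the graft junctions, use one to anchor the loop to the remaining helix, and above all add a scaffold-only bond closing the far ends of the flanking helices.

Fourth, measure binding for the whole set and the unmodified protein together. Start broadly, at perhaps 5 nM to 50 µM, and follow with individual twofold series centered on the estimates. Record dissociation long enough to capture a slow off-rate.

Fifth, choose the bead reagent by affinity and off-rate, since the most heat-resistant variant could be locked in the wrong shape. Check for disulfide-linked dimers, and regard a large improvement in a monomer as credible. Compare it with the mutated partner and, if resources permit, solve the bound structure.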